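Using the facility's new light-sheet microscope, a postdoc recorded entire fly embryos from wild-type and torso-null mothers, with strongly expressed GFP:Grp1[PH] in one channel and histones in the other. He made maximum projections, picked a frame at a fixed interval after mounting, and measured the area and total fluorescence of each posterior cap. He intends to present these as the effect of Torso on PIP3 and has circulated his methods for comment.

A projected cap is built from sensor on many overlapping membranes, whatever holds it there. With abundant GFP:Grp1[PH], that cap can survive and even enlarge when Torso is absent. Other lipids, membrane folds or Torso-independent PIP3 might be responsible, and changing microscopes removes none of them. His area and total could both point the wrong way.

He should return to the raw volumes and segment separate buds. For each, cytoplasm is the eroded bud without its nucleus, and membrane is the dilated bud minus the eroded one, restricted to pixels exceeding 105% of mean perinuclear cytoplasm. The readout is mean membrane over mean cytoplasm, averaged per embryo. If rims are unresolved, he needs to reimage posterior down at 60×.

Time since mounting should give way to time from cycle 10 metaphase. He should graph the preceding five minutes and compare embryos by Mann–Whitney at metaphase itself, since the reduction may not show 150 seconds beforehand. This timing is provisional, so he should confirm it in separate embryos, vary the threshold, and check geometry with a membrane marker.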